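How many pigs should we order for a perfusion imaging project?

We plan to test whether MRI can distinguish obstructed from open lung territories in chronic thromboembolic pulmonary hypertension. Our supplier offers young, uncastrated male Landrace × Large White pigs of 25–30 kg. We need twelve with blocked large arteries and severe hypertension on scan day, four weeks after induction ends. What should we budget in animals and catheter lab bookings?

Best answer: Lasting perfusion defects arise when emboli lodge and stay put, so your budget depends on what you inject. In these pigs, long silk suture alone forms plugs with fibrin that still obstruct large arteries four weeks later, with mean pulmonary pressure near 50 mmHg. Adding clot, drugs or ligation would mean paying for work you don't need.

Book three weekly sessions per pig, treating left, right, then left and sparing the right cranial lobe artery. Ventilate with room air at normocapnia. Flush 15 cm strands of size 0 silk singly through a pulmonary artery sheath with saline, expecting 15–30 per session. Stop once mean pulmonary pressure exceeds 40, 45 or 50 mmHg, respectively. Stop earlier for falling cardiac output, mean systemic pressure below 60 mmHg or complete angiographic occlusion.

Allow for losing about a quarter, which gives 12 ÷ 0.75 = 16 pigs. Order sixteen, reserve 48 induction slots plus scan days, and schedule two or three pigs early to confirm pressure and persistent occlusion.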